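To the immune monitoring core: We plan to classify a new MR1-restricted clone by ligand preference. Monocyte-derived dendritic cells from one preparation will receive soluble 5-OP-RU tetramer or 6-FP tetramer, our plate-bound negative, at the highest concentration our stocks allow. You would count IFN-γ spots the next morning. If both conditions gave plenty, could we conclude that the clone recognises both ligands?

Donor variation is the usual worry, but your single cell preparation removes it from this comparison. What concerns us is that both arms receive a heavy intervention. When the reference acts too, a real difference shrinks. In infected mice, a solvent mixture of DMSO and polyethylene glycol can itself ease disease, making the dissolved drug seem feeble. Your 6-FP reagent could likewise close the gap, and a selective clone would be labelled cross-reactive.

You could not draw that conclusion. MR1/6-FP can be negative plate-bound yet stimulate at high doses with dendritic cells. This is known for one clone, and nobody knows whether it reflects recognition of 6-FP at all.

Please send enough of both tetramers to titrate from well below 0.1 pM. We will compare every dose with reagent-free cocultures, and investigate any control upturn using plate-bound reagent, wells without dendritic cells, and anti-MR1 versus isotype antibody across doses.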